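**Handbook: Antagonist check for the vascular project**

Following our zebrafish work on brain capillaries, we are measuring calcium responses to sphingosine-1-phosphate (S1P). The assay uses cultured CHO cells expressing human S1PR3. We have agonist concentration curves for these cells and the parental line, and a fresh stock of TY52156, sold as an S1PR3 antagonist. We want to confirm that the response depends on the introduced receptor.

Mammalian labels can mislead when drugs are bathed onto zebrafish embryos, where 100 µM TY52156 appears selective for S1pr1 and targets need checking by overexpression rescue. This receptor is human and sits in cultured cells, so the label applies.

1. Preincubate with a TY52156 dilution series around its published mammalian potency, since that value suits this system.
2. Stimulate with submaximal S1P, because excess agonist can mask competitive inhibition.
3. Include vehicle and parental cells to measure background.
4. Read dose-dependent loss of the receptor-associated signal as S1PR3 blockade, as usual.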